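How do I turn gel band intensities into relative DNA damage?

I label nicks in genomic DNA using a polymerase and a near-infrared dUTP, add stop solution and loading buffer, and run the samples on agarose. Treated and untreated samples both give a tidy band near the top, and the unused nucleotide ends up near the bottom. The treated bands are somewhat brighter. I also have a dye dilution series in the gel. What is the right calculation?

Most people would read each band off the standard curve and divide treated by untreated. That can understate the change, because dye-dUTP stocks may include fluorescent contaminants that end up exactly where genomic DNA does. You would be calculating (treated + background) / (untreated + background), however tidy the bands look.

Repeat the experiment, putting all stopped reactions through P30 gel-filtration spin columns before loading. Until then, regard your incorporation values as upper bounds.

Include two controls containing the usual amount of dye, and load each with and without the column step. One omits DNA and exposes comigrating material. The other omits polymerase and also catches dye that sticks to DNA. Both should be close to empty after the column. If they aren't, clean up again.

Next, subtract the cleaned no-polymerase intensity from each sample and divide by the product of your calibration slope and the band's DNA mass, measured after cleanup. Compare those numbers.

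The evidence is limited to agarose with CF680R-dUTP, which consistently needs cleanup, and Atto680-dUTP, where it depends on the batch. For anything else, let the controls decide.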